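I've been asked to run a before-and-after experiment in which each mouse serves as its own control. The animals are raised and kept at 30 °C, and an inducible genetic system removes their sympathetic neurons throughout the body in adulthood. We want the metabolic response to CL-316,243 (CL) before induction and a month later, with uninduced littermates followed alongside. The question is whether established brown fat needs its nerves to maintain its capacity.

Ordinarily I'd use pentobarbital at both visits for quiet traces, but its effect would not cancel within a mouse. At the first visit, sympathetic reflexes can defend oxygen delivery against the anesthetic. At the second, they probably cannot. Unchanged fat could appear to have deteriorated badly.

So both sessions must be done awake. Each will start with about 90 minutes in an individual metabolic cage at 33 °C. Saline comes next, since the reaction to handling might also change after induction. After a fixed pause for settling, I'll inject CL subcutaneously at 1 mg/kg. I'll subtract that day's settled baseline from mean expenditure over roughly minutes 40–180, then compare changes between induced and uninduced mice, considering sex, mass, and activity.

The evidence for this bias is narrow and may not carry over to our line, so I want an independent check. After the final session, I'll digest brown fat for respirometry with CL, oligomycin, and FCCP, and assess depot size, UCP1, and respiratory chain proteins. I won't report lost capacity if the tissue looks normal.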